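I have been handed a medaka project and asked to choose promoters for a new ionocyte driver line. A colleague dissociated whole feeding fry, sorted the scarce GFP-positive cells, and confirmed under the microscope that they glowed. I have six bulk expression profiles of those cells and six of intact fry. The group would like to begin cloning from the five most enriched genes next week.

Before cloning, I need to know which organs make those five. Feeding fry have digestive cells that may glow through autofluorescence or weak reporter activity. If sorting overrepresents them, their abundant, exclusive transcripts can beat ionocyte genes in all six replicates.

I'll annotate the leaders by tissue and set aside any block of pancreatic enzymes, flagging genes that track it across samples. Then I'll locate established ionocyte-restricted markers and pick candidates down to their ranks, even a hundred or more places down. In situ staining of intact fry will decide which promoters we clone.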